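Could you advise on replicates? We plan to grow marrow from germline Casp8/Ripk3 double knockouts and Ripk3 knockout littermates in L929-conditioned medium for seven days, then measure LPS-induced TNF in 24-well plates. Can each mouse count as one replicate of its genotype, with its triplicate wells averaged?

Growing mutants before testing them raises the possibility that fitter variants take over. Library yeast knockouts, for instance, can become hardier than fresh ones, probably through compensating mutations. With Casp8 flox/null LysM-Cre marrow in L929 medium, one excision may kill progenitors early and leave undeleted cells. Flox/flox marrow in 100 ng/mL recombinant M-CSF can avoid that without necroptosis rescue, though labs disagree and users must check deletion.

That takeover needs cells with a working Casp8 allele, and your germline knockouts have none. Check genotypes as you normally would, keep your medium, average the wells and count each mouse once. Your comparison will describe caspase-8 loss in the absence of RIPK3.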